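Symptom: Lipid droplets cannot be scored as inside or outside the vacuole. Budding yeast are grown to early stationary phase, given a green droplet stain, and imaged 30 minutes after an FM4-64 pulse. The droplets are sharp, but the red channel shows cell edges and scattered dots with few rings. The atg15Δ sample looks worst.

Likely cause: The dye is still travelling. Half an hour suits log-phase cells, but transport is much slower at this age.

Remedy: Chase wild type for roughly 3 hours in its own spent medium. Establish the time separately for atg15Δ or pep4Δ, which lag further, by trying 3, 4 and 5 hours and checking rings against transmitted light. Keep culture age at imaging equal. Neither extra time nor extra dye is a proven cure in these mutants. If dots persist, locate vacuoles independently before assigning droplets, and report the incompletely labelled fraction.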